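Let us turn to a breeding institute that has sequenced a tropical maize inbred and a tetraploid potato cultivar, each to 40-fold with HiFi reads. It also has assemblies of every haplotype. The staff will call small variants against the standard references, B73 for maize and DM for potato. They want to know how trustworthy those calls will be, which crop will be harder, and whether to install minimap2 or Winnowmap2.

Two varieties of one crop can differ by long stretches of DNA, so many reads have no true position in the reference. Aligners place them on related repeats anyway, often with top confidence. A mask only decides where you score, and these reads land inside it. That is why the inbred maize may fare worse than the tetraploid.

Expect Winnowmap2 to lose to minimap2 on F1, though they are level in humans. Perhaps it is better at placing reads that belong nowhere, but that is unproven. The ranking rests on little evidence, possibly biased by minimap2-built truth, so try both.

Obtain truth from haplotype-to-reference alignments, restricted to regions that are one-to-one throughout. Call with HaplotypeCaller at each crop's ploidy, and compute F1 = 2PR/(P+R) from precision and recall, scoring detection apart from dosage.

Now simulate tenfold and thirtyfold coverage from the assemblies. Call once with everything, and once with only reads born mostly in those regions. If precision returns and the penalty for depth vanishes, you have identified mismapping, and a closer reference is worth testing.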